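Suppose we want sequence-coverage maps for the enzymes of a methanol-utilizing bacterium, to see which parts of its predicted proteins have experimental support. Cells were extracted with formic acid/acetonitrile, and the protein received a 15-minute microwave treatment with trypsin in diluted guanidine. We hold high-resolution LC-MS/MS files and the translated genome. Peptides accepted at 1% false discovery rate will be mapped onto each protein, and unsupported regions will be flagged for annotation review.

The natural first move is to search with two missed cleavages and map the results. To see why this leaves false gaps, consider how the peptides form.

Let each tryptic site remain uncut independently with probability q. A peptide with k internal sites requires k failures followed by one cut, so P(k) = (1 − q) × q^k. Summing from zero to a search limit L gives the searchable fraction, 1 − q^(L+1).

For an illustrative thorough digest with q = 0.1, a limit of two covers 99.9% of products. For a poor digest with q = 0.85, it covers only 39%. The model is crude, since sites differ and many of the shortest products cannot be identified, but it shows how excluded peptides become the majority. In practice, moving from two to five after a brief, hot digest gives roughly two to three times as many peptides, more than this simple model predicts.

Every reported peptide necessarily has k ≤ L, so the output cannot show the excluded tail. Mass, however, grows with k and is measured before any search. The procedure follows from this.

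1. Compute M = z × (m/z − 1.0073) for all fragmented precursors. Thorough digestion leaves only a small minority above 3,000 Da, so a share near half signals a long tail.
2. Begin with L = 5, a mass cap around 6,000 Da, and length and charge bounds that accommodate the data.
3. Because extra candidates also bring chance matches, find the best L empirically. Search typical files at L = 2, 3, 4 and 5, with the error rate and other parameters unchanged. Go further if counts still grow, then process every file at the lowest L near the plateau.
4. Require the added peptides to contain the extra sites and stand well above decoy scores. Check charge assignments in some heavy isotope envelopes, and only then draw the maps.
5. If the gain is large, improve digestion for future samples.

The expected gain is supported for only a few Gram-negative species, so step 3 must confirm it here. It need not carry over proportionally to coverage or protein counts.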